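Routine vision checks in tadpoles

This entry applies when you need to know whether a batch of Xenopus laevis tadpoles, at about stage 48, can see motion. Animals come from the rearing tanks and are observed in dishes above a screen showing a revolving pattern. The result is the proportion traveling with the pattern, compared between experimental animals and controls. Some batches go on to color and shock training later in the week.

Preparation begins the day before, and the first step matters most.

1. **Withhold food from all groups for 24 hours before the check.** Tadpoles taken directly from a fed tank often lie still, leaving no direction to record. Marking them as failures makes a sighted batch look blind, and omitting them wastes animals. Larvae that have not begun feeding need no fast.
2. **Begin the fast with a transfer to clean medium, and label the tank.** These filter feeders keep eating anything suspended in the water. The label stops colleagues from giving the morning meal.
3. **Set three to five animals in a 15 cm dish with no food.** Run triangles around the perimeter at about 18 degrees per second, which approximates their swimming speed.
4. **Score after 15 minutes.** Use clockwise, counterclockwise or other. The last category covers animals that are still, colliding or cutting across the center, since none has a usable direction.
5. **Reverse the rotation and rescore after a further 15 minutes.** Average the two following fractions so that a turning preference is not mistaken for vision.
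6. **Feed as soon as you finish.** Allow a day or two of regular meals before any training, an interval that is plausible but untested.
7. **Compare with sighted controls and, if available, blind ones.** A clear majority of sighted animals should follow, while random circling puts blind ones somewhat below half. When scores are low, tally motionless animals and inspect for food before suspecting the eyes or screen.
8. **For avoidance training, feed directly beforehand and supply food throughout.** Hungry animals do not learn the task. Never apply this step to the pattern check.

The feeding instructions reflect hands-on experience with animals reared at 16°C, and the best fast length is unsettled. Warmer stocks may grow hungry earlier. Under new conditions, try a small batch first and make sure most swim and stay well. Do not assume the fast suits other species or assays.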